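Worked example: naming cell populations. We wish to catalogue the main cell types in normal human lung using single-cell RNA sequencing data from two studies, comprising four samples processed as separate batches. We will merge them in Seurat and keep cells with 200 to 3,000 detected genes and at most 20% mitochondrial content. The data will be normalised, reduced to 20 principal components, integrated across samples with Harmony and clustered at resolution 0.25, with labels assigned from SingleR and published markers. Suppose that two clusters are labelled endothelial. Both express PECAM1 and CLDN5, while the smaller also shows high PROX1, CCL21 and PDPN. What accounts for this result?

Let's start with what the markers say. PECAM1 and CLDN5 make both clusters endothelial. PROX1 is the transcription factor that specifies lymphatic identity, PDPN is a lymphatic surface protein, and CCL21 is the chemokine that draws dendritic cells into lymphatics. Before accepting that reading, we should ask whether processing could have manufactured it.

We begin with the tissue, where ischaemia and enzymatic digestion may differ between studies and leave differences that Harmony does not remove. These steps induce genes such as FOS, JUN and the heat-shock family, and they change which cells survive. Library chemistry alters sensitivity, while our gene and mitochondrial cutoffs alter the proportions retained. For a batch effect to explain this split, however, it would have to switch on a coherent lymphatic programme in a subset of endothelial cells, which none of these steps plausibly does. Even if one sample supplied most of the smaller cluster, the likelier reason would be that it contained more lymphatic vessels.

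Next we consider droplet capture, which adds ambient RNA and doublets. Alveolar type 1 cells express PDPN and lie against capillaries, so they could lend that marker to an endothelial profile. But they would bring AGER and other epithelial transcripts too, and they would not explain high PROX1 and CCL21 together. Ambient RNA would also spread across clusters instead of concentrating in this one.

We can therefore label the smaller cluster lymphatic endothelium and the larger one blood vascular endothelium, probably pooling capillary, arterial and venous cells at this low resolution. Normal lung contains both, with lymphatics in the minority. They share a label simply because the annotation was too broad to distinguish them.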